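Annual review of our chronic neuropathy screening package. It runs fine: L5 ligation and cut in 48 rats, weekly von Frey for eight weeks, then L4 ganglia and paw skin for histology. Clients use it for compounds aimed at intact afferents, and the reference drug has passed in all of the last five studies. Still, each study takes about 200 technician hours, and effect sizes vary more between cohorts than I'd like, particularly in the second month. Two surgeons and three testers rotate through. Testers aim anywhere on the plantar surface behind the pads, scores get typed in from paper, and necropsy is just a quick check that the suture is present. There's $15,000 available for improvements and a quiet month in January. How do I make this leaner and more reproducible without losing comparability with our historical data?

I'd standardize where testers aim first. L5 transection leaves unevenly innervated skin, and spared fibers can sprout into it. Cut L5 axons can also bypass the suture and reach the paw in three to four weeks, so free aiming could well explain your second-month variability. Choose one small mid-plantar site in L4 territory within your current zone, mark it, and take the skin histology there too. Territories overlap, so tell clients that from about week three, thresholds and skin fibers may reflect both intact and regenerated afferents.

Before January, analyze the five studies by surgeon, tester and week to see where the variance lies. Keep one blinded tester per rat throughout, and balance treatments across surgeons and testers. At necropsy, confirm the spinal level and photograph the ligature's ventral side under a dissecting microscope, since an intact knot doesn't exclude regrowth, which may vary by surgeon.

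For labor, replace paper with tablet entry that guides the filament sequence and calculates thresholds. Then test on historical data whether dropping weeks three, five and seven changes any conclusion. If not, omit them except on dosing days, saving about a third of routine testing. Keep the surgery, filaments, scoring method, reference drug and group sizes unchanged.

I'd spend roughly $3,000 on data capture, $3,000 on fresh filaments and extra enclosures so one batch habituates while another is tested, and $9,000 on a bridging cohort of about 24 rats. Operate in early December so the second month falls in January, and compare old and new aiming in the same animals, in counterbalanced order, including the reference drug. To check reinnervation, inject DiI into the paw just after transection in a few extra rats per surgeon and look for labeled L5 neurons at week eight.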